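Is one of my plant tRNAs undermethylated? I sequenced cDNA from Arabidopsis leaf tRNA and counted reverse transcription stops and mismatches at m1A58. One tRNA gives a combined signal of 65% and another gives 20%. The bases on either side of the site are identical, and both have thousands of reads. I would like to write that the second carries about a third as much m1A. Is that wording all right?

No, because the second could be just as methylated, or more so. Reverse transcriptase sometimes passes m1A and inserts the correct T, leaving a read that looks unmodified. How often it does so can differ severalfold between sites, even with similar neighbours, and extra reads won't fix that.

If both signals come from m1A, and stopped and read-through cDNAs are recovered equally, report 65–100% and 20–100% without ranking them. To compare them, isolate each tRNA from the sequenced preparation and measure its m1A by nucleoside LC-MS with an isotope-labelled internal standard, accounting for any other m1A sites it carries.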